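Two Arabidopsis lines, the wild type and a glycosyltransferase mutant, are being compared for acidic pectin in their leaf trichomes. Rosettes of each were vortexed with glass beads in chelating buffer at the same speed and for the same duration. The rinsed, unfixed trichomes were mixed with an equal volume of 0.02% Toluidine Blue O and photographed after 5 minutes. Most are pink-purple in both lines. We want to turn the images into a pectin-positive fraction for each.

A trichome turns pink-purple when it contains acidic pectin and dye has reached that pectin. If P is the fraction containing it, and A(t) is the share of those that have taken up enough dye by time t, the observed fraction is F(t) = P × A(t). The count estimates P only when A is close to one.

That condition fails after gentle magnetic stirring, which leaves most trichomes clear or faint at 5 minutes, probably because they remain intact and admit dye slowly. Such preparations need about an hour.

These rosettes, however, were vortexed. Vortexed trichomes mostly colour within 5 minutes, as the images confirm, and both lines had identical handling. The customary short stain is therefore adequate, and the existing images can be scored.

Classify every whole trichome as pink-purple, blue-green, mixed or faint/unstained, ignoring adhering clumps of debris. Count even and speckled pink-purple alike. Divide each count by all trichomes examined, including the pale ones, and compare the lines across independent preparations.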